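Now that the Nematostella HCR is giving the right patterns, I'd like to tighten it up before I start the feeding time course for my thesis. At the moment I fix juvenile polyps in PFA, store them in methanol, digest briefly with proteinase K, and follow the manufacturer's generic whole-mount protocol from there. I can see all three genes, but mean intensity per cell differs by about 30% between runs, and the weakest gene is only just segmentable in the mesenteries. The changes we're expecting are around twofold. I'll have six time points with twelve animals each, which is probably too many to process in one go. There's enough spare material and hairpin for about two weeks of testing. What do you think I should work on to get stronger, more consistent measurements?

Work on batch design first, because a 30% run effect mainly hurts when it coincides with time point. Fix everything identically, bank it in methanol, and stain three runs containing four animals from every time point. Include aliquots from one pooled reference batch in each.

I'd spend the two weeks as follows:

1. In week one, strengthen the weak gene. Compare your current probe concentration with a fourfold increase, typically 4 versus 16 nM, and amplify overnight. Add probe pairs, up to 30 or 40, if possible. Far-red usually has the least autofluorescence, so move it there if your hairpins allow. Try room temperature probe washes against 37°C too. They are less stringent, so check that nonexpressing tissue stays dark.
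2. Alongside that, compare no proteinase K with your current and half-length digestions, using single-use aliquots at a fixed temperature. Also try DEEP-Clear S1 (THEED, Triton X-100 and urea) instead of digestion, for 30 minutes at 37°C. Both S1 and cooler washes brighten planarian HCR, but may not in Nematostella. Choose the gentlest treatment that labels the mesenteries brightly and evenly.
3. In week two, run the winner twice independently, with identical wash temperatures, amplification times, reagent lots and imaging settings. Agreement within 10 to 15% would be ample.

Segment on nuclei or a cell outline stain, since segmenting on the weak gene drops dim cells. Subtract background, and analyze per-animal means with run as a blocking factor. If that gene stays marginal, count spots or measure whole mesentery regions.

Include freshly fed no-probe controls in the pilot, because Artemia in the gut autofluoresce and could mimic a feeding response.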